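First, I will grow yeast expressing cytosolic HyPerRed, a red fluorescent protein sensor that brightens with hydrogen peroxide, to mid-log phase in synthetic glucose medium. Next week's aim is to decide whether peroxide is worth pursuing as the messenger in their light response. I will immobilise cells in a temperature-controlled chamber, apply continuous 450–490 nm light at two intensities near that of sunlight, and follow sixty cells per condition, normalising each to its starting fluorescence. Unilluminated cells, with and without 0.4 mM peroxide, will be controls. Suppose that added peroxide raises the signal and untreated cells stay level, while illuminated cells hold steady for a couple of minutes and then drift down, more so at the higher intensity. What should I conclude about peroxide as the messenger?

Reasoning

The response to added peroxide shows that the sensor works in unilluminated cells, and the level untreated trace shows that imaging alone causes little fading. Neither control reveals what continuous blue light does to the sensor. Its brightness depends on the fraction oxidised, but also on how many molecules remain fluorescent and on their surroundings.

Bleaching could produce the decline. Red fluorescent proteins absorb some blue light, and continuous exposure causes cumulative loss that grows with intensity. That loss multiplies any peroxide response, so a 20 percent brightening combined with a 25 percent loss gives 0.9 of the starting signal. Simple bleaching should also begin immediately and be steepest at first. A flat opening period could therefore mean that an early rise cancels the fading until oxidation levels off.

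The plateau cannot establish such a rise, however. HyPerRed is built on circularly permuted mApple, which blue light can transiently brighten without peroxide. It also dims as pH falls, so gradual acidification in light-stressed yeast could give the same delayed, intensity-dependent decline. Normalising to starting fluorescence corrects none of this, and averaging sixty cells only measures a shared bias more precisely.

Heating is a weaker candidate, because sunlight-level illumination deposits little heat in a thin, nearly transparent sample under temperature control. A real fall in peroxide is also unconvincing, since the sensor is mostly reduced in resting cytosol and has little room to dim by further reduction.

These traces would leave peroxide a live candidate, with a substantial risk that sensor fading is concealing its production. It is very likely that the design cannot distinguish a modest rise from none. Before deciding, run the peroxide-insensitive C199S version of HyPerRed under identical illumination and divide the sensor trace by it, as it should largely share the light and pH effects. Also add peroxide at the end of illumination to confirm that the sensor still responds. A corrected signal that rises with light would justify pursuing peroxide.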